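An immunologist would naturally take tetramers, probes that bind particular T-cell receptors, to reveal every cell recognising an antigen. After vaccination against a self antigen, however, they can find fewer cells in tumours than a cytokine assay does. The impaired cells probably have too few or too weak receptors, and omitting them flatters the population's apparent function.

We tell imaging users this because any census can look reassuring when impaired members escape detection.

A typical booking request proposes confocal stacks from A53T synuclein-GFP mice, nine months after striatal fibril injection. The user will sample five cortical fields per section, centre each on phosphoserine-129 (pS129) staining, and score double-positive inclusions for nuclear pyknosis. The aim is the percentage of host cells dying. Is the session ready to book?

We would revise it first. One label decides both where to look and what to count, so cells without it are excluded twice. Here pS129 corresponds to the tetramer, and pyknotic cells to the impaired T cells. A small share of inclusions in this line lacks pS129, frequently in pyknotic cells, so the percentage will be too low. The cause is unknown, and the resemblance implies no common mechanism.

Whereas neither T-cell assay gives a true total, you have a credible reference in GFP, whose inclusions correspond to fibrils. Select fields and identify dense or flame-shaped GFP deposits without displaying pS129. Then score nuclei and pS129, reporting pyknosis across all hosts and by staining status. Reserve the 561 nm channel for cell identity, rotating GFAP, NeuN and Iba1. Report astrocytes separately, as these long survivors can accumulate and mask neuronal death.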